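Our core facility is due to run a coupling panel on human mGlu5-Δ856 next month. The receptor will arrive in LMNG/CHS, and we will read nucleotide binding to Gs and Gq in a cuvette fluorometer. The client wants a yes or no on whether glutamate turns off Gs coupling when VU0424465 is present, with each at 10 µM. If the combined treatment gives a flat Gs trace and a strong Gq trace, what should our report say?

Traces like those are produced by the receptor, its ligands and its surroundings together. In LMNG/CHS, mGlu5-Δ856 gives similar Gs and Gq signals with VU0424465, and adding glutamate flattens the first while raising the second. With bicelles around the receptor, the combined treatment does activate Gs. A strong Gq trace therefore shows that the protein works without showing that the ligands exclude Gs.

Book a lipid run as part of the job. Transfer half of the shipment into 12% bicelles made from DMPC and CHAPSO at 2.8:1. Each reaction should contain 20 nM receptor, 100 nM Gs or Gq and 100 nM BODIPY-FL GTPγS. Collect 10-minute traces at 15 °C for vehicle, each compound and the combination in both media, plus a bicelle blank with no receptor.

Since a partial preference for Gq remains possible, supply the bicelle Gs:Gq ratios for the combination and for VU0424465 alone. Give the client a separate answer for each medium, and hold the report until both runs are finished.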